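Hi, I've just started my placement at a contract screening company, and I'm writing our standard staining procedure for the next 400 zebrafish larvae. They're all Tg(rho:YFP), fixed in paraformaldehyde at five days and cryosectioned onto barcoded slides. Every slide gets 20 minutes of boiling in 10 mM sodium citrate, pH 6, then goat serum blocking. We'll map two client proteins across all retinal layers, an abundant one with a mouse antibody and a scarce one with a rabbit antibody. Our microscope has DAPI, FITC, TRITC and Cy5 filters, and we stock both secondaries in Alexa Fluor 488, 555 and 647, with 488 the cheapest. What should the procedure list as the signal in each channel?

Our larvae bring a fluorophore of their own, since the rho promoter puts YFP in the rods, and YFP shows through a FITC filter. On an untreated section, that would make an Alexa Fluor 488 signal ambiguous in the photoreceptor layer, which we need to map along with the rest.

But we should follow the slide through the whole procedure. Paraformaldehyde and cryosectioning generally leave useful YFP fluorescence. What if that fluorescence also came through the boiling citrate? With a 488 secondary, rods in all 400 larvae would appear to contain a client protein, and our filter couldn't separate the two signals. The cheap dye is therefore usable only if quenching is essentially complete, which nothing we've been told establishes.

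Heat often does extinguish GFP, and reasoning from their similar structures wouldn't warn us that this reporter differs. It takes knowledge of experimental results on the line to expect its rods to keep glowing after retrieval, as they tend to. Why is unknown, and that knowledge is sparse and not consistent across labs, so we should see what our own treatment leaves.

Fortunately, two other channels are free. Far red usually has the least autofluorescence, so it goes to the scarce protein.

We should list DAPI as nuclei, FITC as rod YFP, TRITC as the abundant protein (anti-mouse Alexa Fluor 555) and Cy5 as the scarce protein (anti-rabbit Alexa Fluor 647). Using 488 risks false staining in rods. Before finalising, image a boiled section without antibodies to check that YFP persists here as expected.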